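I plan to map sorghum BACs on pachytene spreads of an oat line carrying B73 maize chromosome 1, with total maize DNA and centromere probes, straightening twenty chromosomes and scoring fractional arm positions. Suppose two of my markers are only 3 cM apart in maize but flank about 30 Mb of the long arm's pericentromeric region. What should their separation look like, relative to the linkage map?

I start by putting both distances on the scale of the arm. The long arm of chromosome 1 is roughly 170 Mb and 100 to 150 cM, so this interval holds about 18% of its DNA but only 2 to 3% of its genetic length. That fits the strong suppression of crossing over near maize centromeres.

Pericentromeric chromatin is more compact at pachytene than distal euchromatin, so I should expect less length than the DNA share suggests. Still, it would have to be roughly seven times more compact than the arm average to erase the discrepancy, and up to about twofold seems more realistic.

Could the oat background change the packing? It may alter absolute length, but fractional positions cancel uniform stretching, and the chromosome retains its own centromere and repeat distribution. I would need a severalfold change confined to this region to alter my conclusion, which seems unlikely.

So I expect two clearly resolved signals, in the same order as on the linkage map but much farther apart: roughly 10 to 18% of the arm, or several micrometres. That is around three to eight times the separation implied by linkage, and twenty straightened chromosomes should show it readily.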